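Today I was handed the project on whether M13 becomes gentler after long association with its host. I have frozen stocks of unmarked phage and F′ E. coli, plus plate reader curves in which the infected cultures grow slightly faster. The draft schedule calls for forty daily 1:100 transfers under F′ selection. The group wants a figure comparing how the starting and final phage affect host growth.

I should add about 1% uninfected ancestor at every transfer and test for phage as I go. The figure needs evolved phage, and plain dilution could leave most lines without any. Copy number and output fall as an infection settles in, and phage-free daughters appear. That is the likely route to loss, although resistance could contribute. Selecting F′ only keeps the receptor plasmid, and the early growth benefit is no protection. Worse, a line can stay fast after its phage has gone, which I might mistake for a gentler infection.

Each evening, then, I will start the ancestor from the freezer in the experimental medium, so it cannot evolve alongside the lines. Next day I will dilute it 1:100 and put 2 µl into each new well with 196 µl of medium and 2 µl of yesterday's whole culture. My added fraction is A/(A + E), with A the ancestral cells and E the transferred cells, each being volume times density. If the undiluted densities differ, I will adjust the dilution.

Would more be safer? Going to 50% would replace half my evolving hosts daily. Even 1% introduces gene flow and horizontal transmission, which I must report, and my uninfected controls need the same addition. Nobody has shown that 1% is optimal or minimal. If the group wants a mainly vertical treatment, I will leave that arm unsupplemented and add replicates to cover losses.

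Every five passages, including the last, I will filter every population and spot 2 µl on 0.7% agar seeded with susceptible ancestor, including controls to catch cross-contamination. A positive tells me phage is being made, but not how many cells are infected. Negatives get PCR for phage genes, in case defective or integrated genomes remain.

For the figure, I will test both starting and evolved phage on the ancestor, since phage tolerated by its own hosts may still harm that strain.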